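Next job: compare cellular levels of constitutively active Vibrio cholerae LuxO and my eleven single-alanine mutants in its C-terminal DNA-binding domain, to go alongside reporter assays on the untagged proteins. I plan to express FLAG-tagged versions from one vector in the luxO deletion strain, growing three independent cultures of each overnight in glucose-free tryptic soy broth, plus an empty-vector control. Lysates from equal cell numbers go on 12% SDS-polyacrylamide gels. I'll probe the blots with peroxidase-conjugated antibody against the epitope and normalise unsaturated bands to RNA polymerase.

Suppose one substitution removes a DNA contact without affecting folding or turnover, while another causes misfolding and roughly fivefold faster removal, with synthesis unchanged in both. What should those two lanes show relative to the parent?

At steady state, protein abundance equals the synthesis rate divided by the removal rate constant. Losing a DNA contact changes neither here, whereas fivefold faster removal leaves one-fifth as much protein. SDS denaturation exposes the FLAG epitope similarly in folded and misfolded variants, so unsaturated bands from whole-cell lysates should follow those amounts.

One consideration is that removal includes dilution by growth. With an illustrative 30-minute doubling time, dilution contributes about 1.4 per hour, so raising proteolysis alone from 0.2 to 1 per hour would lower abundance by only a third. Overnight cultures, however, spend many hours growing little, so degradation dominates and the difference has time to develop. The exact ratio may shift as synthesis slows, but the mutant should remain clearly depleted.

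The tag could also alter LuxO activity, but activity is being measured on untagged proteins. To mislead this comparison, the same eight-residue tag would have to change the abundance of one variant severalfold relative to another. Nothing here suggests such a selective effect, and any shared effect cancels in the ratio to the tagged parent.

After normalisation to RNA polymerase, the contact mutant should show a band at roughly 50 kDa about as strong as the parent's. The misfolded mutant should show a much fainter band at the same position, roughly 20% of the parent, and the empty-vector lane should lack it. The blot will therefore distinguish the two mutants even if both are inactive in the reporter assay.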